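# Choosing the synthase expression system for sesquiterpene production

When you engineer a microbe to make a terpene, the synthase plasmid can hold back titre even if the gene is codon-optimised and high-copy. In E. coli with a lacUV5-driven mevalonate pathway, the Streptomyces epi-isozizaene and pentalenene synthases give about three times as much product from a T7 plasmid (pBbE7a) as from a trc plasmid (pTrc99a). Keeping the trc plasmid forfeits about two-thirds of that titre.

## Why it happens

The trc construct probably makes too little synthase to keep up with its substrate, farnesyl diphosphate (FPP). With epi-isozizaene synthase, the T7 system makes much more of the enzyme. However, it also raises early mevalonate pathway enzymes five- to tenfold, so better precursor supply could also explain the gain. The benefit belongs to the whole package, since the vector, cloning sites and possibly the host differ along with the promoter.

## What to do

Copy the working package before varying its parts.

1. Put the synthase under T7 in the high-copy ColE1 vector pBbE7a. Use a host with T7 RNA polymerase, such as DH1(DE3).
2. Pair it with the lacUV5 mevalonate pathway on a medium-copy p15A plasmid.
3. Grow at 37°C in EZ rich medium with 10 g/L glucose. Induce with 0.5 mM IPTG at OD600 about 0.6, then culture at 30°C for 72 hours under 20% decane.
4. Run a trc control in the same host with the same upstream plasmid.

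To find the limiting step, also match the backbone and ribosome-binding site, and measure soluble synthase and pathway enzymes. More synthase and product with unchanged pathway enzymes points to a synthase limit. If those enzymes also rise, either explanation remains possible.

## How far it reaches

Both bacterial synthases also gain with only the native MEP pathway, although titres stay at a few mg/L or less. Chamomile α-isocomene synthase gains little with either precursor supply. Don't assume that plant or bacterial origin predicts the benefit, and check first with other synthases, other media or fermenters.

## When trc is still right

When the FPP-responsive gadE promoter drives the mevalonate pathway, the synthase plasmid matters less. There, trc gives epi-isozizaene titres comparable to the lacUV5/T7 package by 48 hours and beats T7 for α-isocomene. For pentalenene, lacUV5/T7 still gives the most. For identifying products, trc suffices with all three synthases.

If you need high titre from a lacUV5-driven pathway, start with the T7 package and keep it if it beats your trc control. With a gadE-driven pathway, trc is a reasonable starting point.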